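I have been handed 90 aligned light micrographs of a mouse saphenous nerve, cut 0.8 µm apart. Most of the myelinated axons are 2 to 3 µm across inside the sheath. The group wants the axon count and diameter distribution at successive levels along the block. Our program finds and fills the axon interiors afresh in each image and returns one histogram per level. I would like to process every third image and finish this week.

Each image is segmented afresh, so nothing found in one section has to land inside the same axon in the next. That settles the spacing question for me.

I would be wary if the program followed individual axons by carrying a seed point forward. With interiors under about 4 µm, a little wandering or misalignment can put that seed in the myelin. Wider gaps then raise failures per step faster than they reduce the number of steps, and I would trace every section to save corrections. Here no seed crosses a gap, and nobody needs to know which profile continues into which. An image is equally easy to measure whether or not I process its neighbors.

I will use every third image, giving 30 levels and about a third of the checking. I will keep the grayscale, look for leaking fills and pale gaps mistaken for axons, and convert inner areas with d = 2√(area/π). Since the same axons recur at each level, I will report the histograms separately and will not pool them as independent observations.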